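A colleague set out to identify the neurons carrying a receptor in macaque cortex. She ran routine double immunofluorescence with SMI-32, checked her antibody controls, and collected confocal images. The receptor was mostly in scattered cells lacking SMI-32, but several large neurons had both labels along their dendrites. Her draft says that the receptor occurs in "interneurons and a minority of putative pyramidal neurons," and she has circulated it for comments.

The pyramidal claim should come out for now, even with "putative" attached. SMI-32 labels the dendrites of some large multipolar neurons that are probably interneurons. If the receptor is restricted to interneurons, these could be all of her double-labeled cells. Their size offers little support because SMI-32 staining increases with size, and her controls cannot flag labeling that is real. The draft should say "large SMI-32-positive neurons of undetermined type" until she has done the following work, of which the second and third steps matter most.

1. She should survey all receptor-positive cells. A mainly multipolar population alongside negative pyramidal neurons suggests that the exceptions are interneurons too.
2. She should follow each double-labeled dendrite through the stack to its soma. A pyramidal call requires a pyramidal cell body and a dominant apical dendrite pointing toward the pia. Several comparable radiating dendrites count as multipolar, and isolated processes remain unclassified.
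3. She should stain the same area for the receptor with neurogranin or CaMKIIα. Real pyramidal expression should show up again.
4. She should retain her receptor antibody and protocol. If host species forces a substitution, she must verify that the large cells are still detectable, since faint staining can conceal overlap.
5. She should test GAD67 and subtype markers such as parvalbumin, preferably in the same cells as SMI-32. Negative somatic GAD67 is inconclusive because some interneurons have too little to detect.

She can restore "pyramidal" if morphology and the independent marker both support it. If both oppose it, the wording becomes "multipolar neurons, probably interneurons," with "GABAergic" requiring direct labeling. Any conflict should be reported as unresolved.

The basis for this concern is narrow and qualitative, and such cells have not been directly shown to be GABAergic in that evidence. Her own checks may yet confirm the original interpretation.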